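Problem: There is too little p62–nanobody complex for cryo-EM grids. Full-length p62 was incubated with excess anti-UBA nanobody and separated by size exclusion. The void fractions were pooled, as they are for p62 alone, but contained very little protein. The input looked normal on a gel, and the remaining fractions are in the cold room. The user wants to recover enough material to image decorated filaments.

Likely cause: The nanobody may have dismantled the filaments. Although PB1 drives polymerization, binding at the distant UBA domain can disrupt assembly and move p62 much later. Scaling up the same void pool would then waste more protein.

Remedy: Run gels of every fraction from the void through free nanobody. Run p62 K7A/D69A on the same column and look especially at its position and slightly earlier. Globular standards mislead because p62 has disordered regions. Full-length p62 reappearing there with nanobody supports disassembly. Fragments suggest proteolysis, while poor total recovery suggests precipitation or adsorption.

Titrate nanobody against fixed p62 to an excess over subunits, keeping free binder well above its dissociation constant. Count large particles by negative stain at matched p62 concentrations.

If filaments disappear, choose another binder for decoration. The later pool contains smaller complexes, which are not necessarily monomeric. Test each replacement, since this effect is documented for only one nanobody. Also flag the disruptive binder for anyone building degraders, because it may clear only densely clustered targets.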